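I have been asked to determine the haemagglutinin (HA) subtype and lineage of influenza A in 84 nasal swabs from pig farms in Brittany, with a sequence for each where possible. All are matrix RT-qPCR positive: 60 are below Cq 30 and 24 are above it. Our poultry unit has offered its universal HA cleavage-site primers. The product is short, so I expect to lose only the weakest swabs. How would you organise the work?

A quick run with those primers would probably leave most swabs untyped, including strong ones, and you might wrongly blame the RNA. Primers validated on bird viruses can fit European swine HA poorly, and a short product does not cure that. Instead of trying another degenerate universal pair, pool one pair per swine lineage.

1. Build separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences.
2. For each, design a pair spanning about 180–230 bases across the cleavage site. Allow few degenerate positions, match the 3′ ends closely, and move any primer that fits its lineage badly. This step matters most.
3. Combine the pairs in a one-step RT-PCR at 0.2 µM per primer.
4. Hold at 48°C for 30 minutes and 94°C for 2 minutes. Run 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds, ending with 68°C for 2 minutes. Adjust the enzyme-specific steps for your kit.
5. Gel-purify the products, sequence them and compare them with lineage references.

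Provisionally budget on nine in ten swabs below Cq 30 and one in six above it. That gives 60 × 0.9 + 24 ÷ 6, or about 58 sequences. The evidence for these rates is thin, and mismatch is the likely explanation rather than a proven one, so revise the budget after a pilot covering every lineage. If a strong swab fails HA but amplifies another segment, examine primer fit before repeating it.

Wherever a label alone will do, start with lineage-specific multiplex RT-qPCR, which copes better with weak swabs and mixtures. It can also miss mismatched viruses, so sequence its dropouts and update the assay. Run a subset by both methods to confirm agreement. Fine clade assignment will need longer sequences.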